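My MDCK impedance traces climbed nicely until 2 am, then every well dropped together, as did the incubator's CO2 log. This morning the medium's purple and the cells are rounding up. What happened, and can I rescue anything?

The incubator almost certainly lost its CO2 supply. Without CO2, bicarbonate-buffered medium drifts above pH 8, turning phenol red purple and making cells loosen their junctions and round up. The run is compromised after 2 am, but MDCK cells are tough, and those still attached may well recover.

Deal with the cells first:

1. Move the plate, and any other cultures in there, to a working incubator at 37 °C and 5% CO2.
2. Gently replace the medium with warm, fresh medium, ideally equilibrated in that incubator for 30 minutes in a vented flask. Skip washing and trypsin, as the cells are barely holding on.
3. If many are floating and they're irreplaceable, spin the old medium at 200 g for five minutes and replate the pellet.
4. Look for respreading within several hours. If they're still round or detaching tomorrow, thaw a new vial.

Then find the fault, taking the likeliest first:

1. An empty cylinder will show little or no pressure on its gauge. Swap it, and check the connections with soapy water if it emptied early.
2. If the cylinder has pressure, look for a failed regulator, closed valve or loose or kinked line. Restore the delivery pressure given in the manual.
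3. If the temperature also fell at 2 am, suspect a power cut or a door that wasn't sealing, and check the power supply and gasket.
4. If gas reaches the incubator but CO2 stays low, the inlet filter or valve probably needs replacing.

Export the traces and CO2 log together. The data before the drop should be usable for attachment and early growth, but repeat any barrier or drug measurements with unexposed cells, even if the impedance recovers.

Before restarting, confirm that the incubator holds 5% overnight. An automatic cylinder changeover and a remote alarm are the best protection, since a CO2 pressure gauge barely moves until the cylinder is nearly empty.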